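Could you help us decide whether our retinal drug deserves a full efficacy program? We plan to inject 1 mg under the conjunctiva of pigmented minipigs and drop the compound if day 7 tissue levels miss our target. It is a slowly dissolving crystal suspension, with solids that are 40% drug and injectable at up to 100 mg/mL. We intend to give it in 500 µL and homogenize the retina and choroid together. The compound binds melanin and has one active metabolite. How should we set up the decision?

Settle the injection volume first, or you could discard a useful compound. Although 500 µL covers more sclera, a small, concentrated depot can deliver several times more drug to the retina. Wider spread may increase loss to conjunctival vessels and lymphatics, and large blebs may reflux.

1. Calculate minimum volume as dose/(drug fraction × maximum solids concentration). Yours is 1,000 µg/(0.40 × 100 µg/µL) = 25 µL. Assay what leaves the needle to confirm that settling and dead space do not reduce the dose.

2. Compare 25 with 500 µL, holding drug and excipient masses constant and changing only the saline. Inject posteriorly and record reflux.

3. Plan provisionally for a threefold advantage. For 80% power at two-sided 5% significance, animals per group are roughly 1 + 16(s/ln R)², where s is your pilot standard deviation of natural-log concentrations and R is the fold difference. Assuming s = 0.7 and R = 3, round up to eight.

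4. Set the quantification limit for the 500 µL group, allowing for low levels in large eyes, and include the active metabolite.

5. Separate the retina from the choroid and pigment epithelium. Those pigmented tissues can hold around ten times the concentration, so pooling could produce a false pass.

6. Add early and late sampling, and assay drug remaining at the injection site. An immediate shortfall suggests reflux or underdosing, while a steeper decline suggests faster clearance.

7. Compare retinal exposure at the better volume with your target. Advance if the confidence interval lies above it, reconsider the dose or compound if it lies below, and treat an overlap as unresolved.

Keep both volume groups, because the evidence is narrow and neither mechanism has been confirmed. There is no established optimum, and no scaling rule can convert a 500 µL result into a 25 µL result.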